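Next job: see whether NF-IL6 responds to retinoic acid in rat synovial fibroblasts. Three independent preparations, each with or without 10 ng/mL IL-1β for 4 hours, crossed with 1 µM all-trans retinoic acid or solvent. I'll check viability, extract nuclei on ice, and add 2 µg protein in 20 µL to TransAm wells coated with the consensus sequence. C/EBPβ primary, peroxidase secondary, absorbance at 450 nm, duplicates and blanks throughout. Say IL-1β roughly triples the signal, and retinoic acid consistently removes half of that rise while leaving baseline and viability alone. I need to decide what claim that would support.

This assay was built for nuclear extracts of cultured mammalian cells. It relies on C/EBPβ surviving extraction, binding its site and being recognised by the antibody. Your fibroblasts should meet those conditions, since the rat DNA-binding domain is highly conserved and 2 µg is an ordinary load. Just confirm that the primary is listed for rat.

Proteins could stick to the wells or DNA regardless of sequence, but only those recognised by the antibody should give appreciable signal. To explain your pattern, that background would have to rise with IL-1β and fall with retinoic acid only in stimulated cells, despite equal protein loading. That is unlikely, whereas a constant background would merely compress the fold change. Competition with wild-type and mutant oligonucleotides would document specificity cheaply, but I wouldn't expect it to alter the reading.

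You could claim that 1 µM all-trans retinoic acid reduces the IL-1β-induced increase in nuclear NF-IL6 (C/EBPβ) DNA-binding activity by about half at 4 hours in rat synovial fibroblasts, without affecting basal activity or viability. That is a fall from roughly threefold to twofold over baseline. Whether it reflects less nuclear protein or weaker binding, and whether target gene transcription follows, are separate questions.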